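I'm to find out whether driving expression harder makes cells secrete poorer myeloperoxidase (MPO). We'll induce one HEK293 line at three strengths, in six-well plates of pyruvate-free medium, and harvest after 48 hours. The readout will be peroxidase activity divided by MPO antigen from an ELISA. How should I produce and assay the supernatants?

Unequal amounts of protein are the obvious worry, but dividing by antigen takes care of that. What bothers me is that the earliest product spends two days in a chemically active mixture. Anything left unprotected goes on reacting, so less of its original form reaches the assay. Even refrigerated peptide–RNA transfection particles seem to grow less toxic over weeks, probably as free peptide disappears, though their chemistry is unrelated.

Here the known reactant is hydrogen peroxide, made by cells and light-exposed medium. It irreversibly inactivates MPO, which the ELISA still counts. Low expressors probably suffer most, so weak induction could look falsely bad and conceal a real decline at strong induction.

I'll therefore destroy peroxide as it forms, using complete medium with catalase, kept dark and renewed daily. I'll titrate from 0.5 µM to a dose where activity per antigen plateaus at every induction strength, keep catalase-free controls, and add another 50 nM at collection. Since catalase would also consume the assay's peroxide, I'll capture MPO on antibody-coated plates and wash before adding substrate, measuring antigen in separate wells.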